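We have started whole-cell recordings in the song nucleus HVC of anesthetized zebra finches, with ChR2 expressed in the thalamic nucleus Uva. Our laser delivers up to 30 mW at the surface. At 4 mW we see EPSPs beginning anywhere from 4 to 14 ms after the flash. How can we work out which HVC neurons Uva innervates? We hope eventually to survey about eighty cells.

Turn the light up first, to about 20 mW across 400 µm, with 2 ms pulses. Dim flashes can make direct inputs arrive late, and the following test depends on strong illumination.

After taking baseline responses, cover the exposure with 1 mM tetrodotoxin (TTX) and no other drug. When depolarizing steps stop producing spikes, stimulate again. An EPSP that remains indicates innervation, whereas one that disappears means no detectable direct input. Borrowing the slice cocktail would risk incomplete block from its micromolar TTX, and seizures from its 4-aminopyridine, which brightly lit terminals should not need in vivo.

Gather around 15 such cells and plot their original latencies by outcome. If they split cleanly, perhaps near 5 ms, classify the rest of your survey by onset at the same power. Otherwise, continue with TTX.

The approach rests on mouse cortex, so confirm that this known projection survives in some finch cells. If it never does, check light delivery and expression, and only then try 4-aminopyridine. Also block a few surviving responses with glutamate antagonists, and look for labeled somata in HVC.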